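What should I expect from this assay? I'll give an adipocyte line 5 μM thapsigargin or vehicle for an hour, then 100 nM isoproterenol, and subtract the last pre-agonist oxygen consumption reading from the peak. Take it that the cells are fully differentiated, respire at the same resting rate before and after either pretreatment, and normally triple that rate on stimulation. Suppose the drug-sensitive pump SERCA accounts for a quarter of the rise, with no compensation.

You are measuring from a level recorded after treatment, which misleads whenever the treatment has moved that level. In UCP1-knockout brown adipocytes, thapsigargin can raise resting respiration and leave the peak untouched. The increment then shrinks, and only measuring from before the drug reveals that the inhibition is false.

For that to happen, though, resting respiration has to shift, and in your line it doesn't. The pre-drug and post-drug baselines are one number and must give one answer.

Calling rest 100, expect vehicle wells to reach 300 and, if the block is complete, treated wells to reach about 250. Subtract the last pre-agonist reading as you intended. Increments of 200 and 150 would represent a real 25% reduction.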